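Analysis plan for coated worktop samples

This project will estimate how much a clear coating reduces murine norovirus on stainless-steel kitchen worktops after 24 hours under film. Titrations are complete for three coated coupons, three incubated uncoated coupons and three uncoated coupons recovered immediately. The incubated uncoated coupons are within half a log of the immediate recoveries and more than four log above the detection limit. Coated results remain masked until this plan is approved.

The analysis will use the standard comparison of coated and uncoated coupons. That comparison can conceal an active coating when the substrate itself removes much of the virus. A loss on bare coupons well above roughly one log, or recovery near the detection limit, would call for a repeat with time-matched plastic dishes. Here, natural decay and any action of the steel together amount to no more than half a log, and ample measuring range remains. Neither a plastic control nor a drying test will be added.

1. We will confirm that the cytotoxicity and neutralisation checks passed, and that baseline agreement and incubated control recovery meet the requirements of ISO 21702. An invalid run will be repeated.

2. We will convert each titre to infectious units per cm², using the recovery volume and the area under the film, and take its log₁₀.

3. We will average those values for the immediate recoveries (U₀), the incubated uncoated coupons (U) and the coated coupons (C). All three means will be tabulated with their standard deviations and the detection limit.

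4. We will calculate the reduction as R = U − C, with a 95% confidence interval from the replicate log titres. If coated coupons yield no detectable virus, we will substitute the detection limit and present R as a lower bound.

5. We will take R at face value. A value near zero will be reported as no detectable coating activity under these conditions. A clear positive value will be credited to the coating and described as a reduction in recoverable infectious virus, because the assay does not distinguish retention from inactivation.

The conclusion will cover this virus, this steel and this exposure only. If any of them changes in later work, survival on the uncoated coupons will be examined afresh.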